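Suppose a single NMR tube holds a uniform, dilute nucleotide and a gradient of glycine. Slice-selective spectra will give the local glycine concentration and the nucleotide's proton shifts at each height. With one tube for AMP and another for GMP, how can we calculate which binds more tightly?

Fast exchange averages free and bound signals, so excess glycine at concentration L gives δ = δ₀ + Δδmax·L/(Kd + L). One binding event implies one Kd. Yet in conventional titrations, AMP's protons disagree enough to reverse rankings, so fit each separately here too.

If they match, or only small or near-linear shifts depart, share Kd across protons. This succeeds for proteins but is unvalidated for these pairs. If large, saturating shifts clash, report each. Show the spread, omit each proton in turn, and accept only differences that exceed uncertainty and persist whenever a well-constrained curve remains.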